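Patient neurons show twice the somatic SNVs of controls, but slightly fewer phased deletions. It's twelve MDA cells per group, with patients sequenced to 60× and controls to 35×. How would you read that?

I'd read it as a depth effect until it survives a matched comparison. At 60×, more true variants and more MDA errors clear a fixed read threshold, which could plausibly double the SNV count. The deletions could fall for a related reason: mismapping and mis-clipping make some true deletion reads look like reference, so if your phasing filter demands perfect linkage, deeper cells have more chances to fail. A slight drop across twelve cells could also just be noise.

The quickest test is to downsample the patient cells to 35×, match the bulk depths too, and rerun everything from calling onward. If the SNV gap closes, it was depth. If deletions rebound, allow one reference read on the deletion haplotype, but no deletion reads on the other. Control the extra artifacts with a support threshold for each cell, fitted from how its candidate rate decays with read support. One read may not be the right allowance at both depths, so check recovery of germline deletions in each group. Either way, report burdens per callable base, corrected by each cell's recovery of germline heterozygous variants. If the SNVs weren't phased, use LiRA for read-backed calls, or SCAN2 to cover more of the genome.

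If the excess persists, check amplification and tissue quality next. Compare allelic dropout, coverage evenness, postmortem interval and MDA batch, and apply the same quality cutoffs to both groups. Extra calls dominated by C to T changes at low allele fractions suggest damage or amplification error, whereas real mutations should track the allele balance of nearby germline SNPs. Also check the calls against gnomAD, since many matches suggest germline leakage or contamination.

Then plot burden by donor and age. Normal neurons gain roughly 15 to 20 SNVs a year, so older patients or one unusual donor could explain a lot. Use a mixed model with donor as a random effect, because cells from one brain aren't independent.

An excess that survives all this across several donors is credible, and deletions needn't rise with it, since they can arise by different mechanisms. I'd confirm it with duplex sequencing of sorted neuronal nuclei, which avoids MDA, processing patients and controls together.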